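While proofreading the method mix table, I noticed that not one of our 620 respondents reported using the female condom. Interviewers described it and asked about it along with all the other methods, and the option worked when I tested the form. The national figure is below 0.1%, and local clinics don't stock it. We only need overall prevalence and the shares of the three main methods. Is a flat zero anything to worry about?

No, a zero is just what you'd expect. At a prevalence below 0.1%, you'd average less than one user among 620 women and find none more than half the time, even before allowing for clinics not stocking it.

Your prevalence and three main shares are unaffected. Show it as 0, or footnote that it was asked about and nobody reported it, and carry on proofreading.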